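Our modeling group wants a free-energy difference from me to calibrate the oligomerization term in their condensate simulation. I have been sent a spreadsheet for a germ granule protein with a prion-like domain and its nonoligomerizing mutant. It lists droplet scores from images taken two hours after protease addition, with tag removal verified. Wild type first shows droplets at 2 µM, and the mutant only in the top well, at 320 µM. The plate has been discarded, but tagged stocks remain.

Most people would put 320 and 2 into ΔΔG = RT ln(c_mutant/c_wild type) and send off the answer. But that estimate needs equilibrium saturation concentrations, and I have a two-hour snapshot. A weakly interacting mutant can look clear for 10–12 hours after cleavage in wells that will eventually condense. Its threshold could be well below 320 µM, and the simulation would then treat a delay as extra interaction energy. I cannot even offer a minimum effect from those clear wells.

The measurement needs repeating first.

1. I will prepare both series from tagged stocks, taking the mutant to at least 320 µM with closer spacing through the range that looked clear.
2. I will add protease, seal the chambers at once against evaporation, and keep the temperature fixed. Separate aliquots will confirm digestion.
3. I will wait at least 12 hours and score both proteins at the same elapsed time. This is the change most likely to alter the answer.
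4. I will image again at 24 hours, extending the wait for both if the lowest positive concentration keeps dropping. I will also check for round droplets, since fibrils or aggregates would not represent the transition being simulated.
5. I will bracket each threshold between its highest clear and lowest positive concentration, recording buffer, temperature and time.
6. Twelve hours is a guideline from limited evidence, so I will test equilibrium directly. I will spin down parallel droplet-containing samples at two late times and check that the supernatant concentration is stable and independent of total protein.

If that check passes, the supernatant concentrations go into the formula, with R as the gas constant and T in kelvin. Otherwise, the modelers get apparent thresholds marked as unsuitable for an equilibrium fit. Today I will tell them that the mutant's threshold is undetermined and ask them to hold the calibration.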